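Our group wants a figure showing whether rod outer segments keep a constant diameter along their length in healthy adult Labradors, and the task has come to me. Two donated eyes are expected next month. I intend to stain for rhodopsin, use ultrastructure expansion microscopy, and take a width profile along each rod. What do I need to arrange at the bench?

These profiles come from tissue that has been fixed, peeled and swollen in a gel, so they record whatever happened along the way. With just 15 minutes in 4% paraformaldehyde, adult dog outer segments end up severely damaged and lumpy, which would ruin my diameter measurements. Longer fixation keeps their form better and still allows about fourfold expansion. Whether peeling or gel processing does the harm is unresolved, so I'll get ahead of both. My eyecups will have 3 hours in 4%, then 24 hours in 2%, before I punch or peel anything.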